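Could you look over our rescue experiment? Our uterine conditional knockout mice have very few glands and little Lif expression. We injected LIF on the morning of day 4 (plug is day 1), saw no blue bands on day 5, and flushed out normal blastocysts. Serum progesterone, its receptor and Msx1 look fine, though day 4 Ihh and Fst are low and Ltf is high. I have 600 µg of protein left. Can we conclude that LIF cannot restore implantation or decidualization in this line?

Not yet. Your transcripts suggest that the uterus was underprimed when you injected, and it may catch up. Normal hormones, receptor and Msx1 can hide such a lag.

Before using more protein, run Ihh, Hdc, Fst and Ltf on day 5 knockouts beside your day 4 samples. If they now resemble day 4 controls, give 50 µg LIF intraperitoneally at 09:00 on day 5. On day 6, inject blue dye and stain for COX2 around the embryos. Collect vehicle-injected knockouts that same morning, because a few may implant by themselves. The one-day lag is known from just one line, so trust your markers. If they never normalize, waiting probably will not work.

Next, compare Bmp2 and Wnt4 in day 7 rescued sites with day 6 controls, since good attachment can still yield poor decidua. If they are low, lengthen priming by inducing diapause in both genotypes. Remove the ovaries on the morning of day 4, and inject 2 mg progesterone subcutaneously every day from day 5 until collection. Give 25 ng estradiol subcutaneously with 50 µg LIF on day 9. Check attachment on day 10 and decidua on days 11 and 13. This will need more protein, and success would not prove that pregnancies reach term.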